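What does a reproducible result prove when every replicate carries the same label?

Consider a mutation that enlarges aggregates of a yeast prion protein. Follow the aggregates with a tagged fragment of that protein, and mutant and normal strains reliably look alike. The fragment possibly draws in the cell's aggregate-splitting machinery and makes up for the defect.

Or consider a fly line engineered to light up certain neurons. Their branches repeatedly look short, although the same cell types reach further when marked using other lines. The labelling system may be toxic. In each case, the means of seeing seems to alter what is seen, and repetition can't expose it.

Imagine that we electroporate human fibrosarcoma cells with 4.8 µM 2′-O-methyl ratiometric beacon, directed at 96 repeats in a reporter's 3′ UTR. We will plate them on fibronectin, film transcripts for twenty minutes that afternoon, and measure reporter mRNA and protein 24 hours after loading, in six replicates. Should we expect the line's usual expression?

Our equivalent of the fragment and the fly's labelling system is the beacon, which binds the very RNA whose output we want. Analogy won't give us the sign, but the behaviour of this line does. Expect all six replicates to read high, probably through stabilisation of the transcript. We would mistake consistent inflation for normal expression.

Unlike the yeast workers, we needn't swap labels, because we can use less. Beacons raise this line's mRNA and protein increasingly from 1.6 µM upward, while detection has already peaked at 0.4 µM. A hamster ovary line shows no rise, so settle the dose for each line. Titrate from 0.05 to 5 µM against single-molecule FISH and keep the lowest plateau dose, likely 0.4–0.8 µM. In a separate test, confirm that mRNA and protein at 24 hours match those of cells electroporated with no probe.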